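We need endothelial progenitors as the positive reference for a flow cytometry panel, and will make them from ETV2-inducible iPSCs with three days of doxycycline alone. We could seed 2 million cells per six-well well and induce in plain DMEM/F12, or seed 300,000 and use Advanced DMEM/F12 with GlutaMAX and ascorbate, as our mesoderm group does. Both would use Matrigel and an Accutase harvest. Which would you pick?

I'd start by asking what each recipe was designed to do. Your second comes from a method in which cells multiply while passing through intermediate stages. Conditions that serve such a method don't automatically transfer to a short, forced conversion, where supporting the cells generously may also support those that fail to convert. That explanation is still only a suggestion, but the outcome with ETV2 is known.

Even at equal density, the Advanced formulation leaves only about three cells in ten positive for both CD31 and CD144. Staying in mTeSR gives about eight in ten, and plain medium does better than either. Advanced DMEM/F12 includes insulin, which lowers purity, though it can't account for that whole order. Your positive reference would be mostly negative, and you could end up blaming good antibodies.

Take the first option, and don't treat the two bottles as interchangeable. Seed single cells in mTeSR with 10 µM Y-27632, and look for a nearly confluent sheet the next day. Rinse, then give 1 µg/mL doxycycline in plain DMEM/F12, renewed on each of the following two days. Cell numbers will drop, but resist helping with ITS or standard B-27, which both bring insulin back. Plate an extra well instead. At 72 hours, expect over 95% double-positive cells.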